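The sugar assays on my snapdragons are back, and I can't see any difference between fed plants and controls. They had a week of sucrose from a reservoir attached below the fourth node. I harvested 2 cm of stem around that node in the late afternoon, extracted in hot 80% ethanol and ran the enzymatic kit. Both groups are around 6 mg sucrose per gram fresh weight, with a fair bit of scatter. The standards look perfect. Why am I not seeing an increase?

My best bet is that the sucrose went in but didn't accumulate where you sampled. Fed sugar is carried away and metabolized, so a successful feed can leave stem sucrose unchanged. Your 6 mg per gram is roughly 20 mM, a sizeable background against which to spot a small addition.

I'd consider these causes, in order:

1. The sugar moved or was converted. Stem feeding largely enters the xylem and travels to transpiring leaves, while wounding promotes invertase activity. Measure glucose and fructose in your existing extracts, and starch in the pellets if you kept them. Next time, sample the bud, node and leaves above separately.

2. Background variation hid the increase. By late afternoon, photosynthesis has topped up both groups, and 2 cm of stem dilutes any local effect. Harvest a shorter piece at the end of the night from eight to ten plants per group. Rinse off surface sugar, blot and freeze immediately in liquid nitrogen.

3. Little solution entered. Feeding wounds can seal within days. Weigh reservoirs daily against a plantless evaporation blank, and feed dye to a spare plant late in the week. For scale, 0.1 mL of 100 mM sucrose supplies only 3.4 mg to the whole shoot. If you fed 300 mM or more by cotton wick, sugar may have crystallized on the thread, even under cover. If so, try immersing a cut petiole directly in the solution, checking first that snapdragon takes it up.

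4. The extracts affected the assay. Perfect standards don't test extraction or interference. Spike an extract with sucrose, run a dilution series, and check that free glucose was subtracted, since a large glucose blank adds scatter.

Start with the hexoses and spike recovery, which need no new plants, then check uptake before repeating. Higher hexoses or starch would point to conversion, while negligible reservoir loss would point to delivery.

If uptake is good and the pools still match, feed carbon-13 labeled sucrose for a day and send dried tissues, with unlabeled controls, for isotope analysis. That shows whether the carbon arrived even after the sucrose has been metabolized.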